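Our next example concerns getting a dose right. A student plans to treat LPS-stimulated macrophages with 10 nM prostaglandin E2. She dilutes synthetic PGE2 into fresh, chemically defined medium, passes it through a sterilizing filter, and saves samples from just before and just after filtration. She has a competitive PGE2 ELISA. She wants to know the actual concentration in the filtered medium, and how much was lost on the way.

The only prostaglandin put into these tubes is the one she pipetted. That matters because of when a PGE2 ELISA can mislead us. In medium collected from activated macrophages, it may read high, probably because the antibody also recognizes other cyclooxygenase products. Findings on that vary between laboratories, and you would check such samples against mass spectrometry with a deuterated standard. Her medium has never touched a cell, so she can go straight ahead with the kit.

First, she works out what to expect. Since 1 ng/mL of PGE2 is 2.84 nM, her target is about 3.5 ng/mL. She picks two dilutions that should land near the middle of the kit's range.

Second, she prepares the standards with the same proportion of medium as the diluted samples, so that any effect on antibody binding is shared.

Third, she loads standards and samples in duplicate, along with the kit's maximum-binding and nonspecific-binding wells. She includes plain medium as a blank and a known spike to check recovery. Then she incubates, washes, develops and reads the plate as directed.

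Fourth, she subtracts nonspecific binding and fits a four-parameter logistic curve. Remember that this is a competitive assay, so less color means more PGE2. She interpolates each sample, multiplies by its dilution factor, and confirms that the two dilutions agree.

Fifth, she multiplies the filtered sample's concentration in ng/mL by 2.84. That is her delivered dose in nanomolar. Dividing the concentration after filtration by the concentration before it gives the fraction recovered, and one minus that fraction is the loss.

Finally, if the loss exceeds the scatter among replicate preparations, she changes to a lower-binding filter or adjusts the starting concentration, and measures again. She can report the result as PGE2 and begin treating her cells.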